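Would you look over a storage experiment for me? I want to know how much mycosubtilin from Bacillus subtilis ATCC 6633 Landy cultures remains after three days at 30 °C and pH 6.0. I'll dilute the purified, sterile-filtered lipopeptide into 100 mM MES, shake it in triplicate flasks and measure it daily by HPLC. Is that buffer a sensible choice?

Yes, it is. MES causes trouble when this strain is growing and making mycosubtilin. In Landy flasks started at pH 6.5, it gives about a sixth of the titer that MOPS does at 100 mM. Your material will be purified and cell-free, so there is no biosynthesis to suppress.

Choose by pKa as usual. At about 6.1, MES fits your target well, while MOPS buffers weakly there. Adjust the pH at 30 °C, take a time-zero sample, and express later concentrations as fractions of it. Proceed with MES.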